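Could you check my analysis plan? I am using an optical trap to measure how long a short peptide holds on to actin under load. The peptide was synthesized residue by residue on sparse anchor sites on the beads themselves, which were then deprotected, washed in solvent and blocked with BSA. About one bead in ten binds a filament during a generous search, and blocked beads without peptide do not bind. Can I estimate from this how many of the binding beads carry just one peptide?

Yes. Counting every binder misleads when beads have been incubated with free protein, because some may adsorb to the blocking layer, bind once and pull off under load. That calls for mock beads lacking the coupling ligand and a requirement for repeated binding. Your peptide was built on its anchors and never supplied in solution, so that route is absent.

Count the binders as usual. With active fraction f = 0.1, mean occupancy is λ = −ln(1 − f), about 0.105. The expected share carrying one functional peptide is λexp(−λ)/f, about 95%.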